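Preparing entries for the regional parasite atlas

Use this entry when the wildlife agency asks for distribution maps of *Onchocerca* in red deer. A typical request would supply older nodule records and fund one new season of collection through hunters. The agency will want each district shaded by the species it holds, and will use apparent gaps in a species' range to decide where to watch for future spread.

A gap on the map means little unless carcasses were searched. At skinning, *O. jakutensis* nodules stay attached to the hide, and *O. flexuosa* nodules are left on the carcass, mostly in the fascia covering the back muscles. We rely here on a descriptive observation, without counts by surface, from visibly infected wild red deer in one Swiss canton. Treat it as applying to our districts.

1. Arrange to be present at skinning. This matters most, because no laboratory work can recover nodules that were never collected.
2. Examine the inner hide across the lower back and thighs, where you can expect *O. jakutensis*.
3. Examine the same animal's fascia from the shoulder blades to the sacrum and across the thighs. Do this whatever the hide shows, since the species can share a host.
4. Label nodules by district, deer and surface, so that each map entry can be traced to what was searched.
5. Digest them in 10% v/v subtilisin solution at pH 8.0 and 58 °C, adding 2 drops of Mollescal-C per 10 ml, to release the worms. Allow 2 hours initially for small nodules.
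6. Fix the worms in 70% ethanol, identify them microscopically and sequence nd5. The two identifications usually match, but sequencing can pick up an infection missed by eye.
7. If the atlas includes *O. skrjabini*, shave pieces of carpal and sternal skin of about 8 × 10 cm and digest them for up to 12 hours, because that species forms no nodules.
8. Check how the older records were collected. Keep their positives, but set aside hide-only negatives for *O. flexuosa*, which could reflect either the sampling or true scarcity. Otherwise, a first carcass search could be mistaken for range expansion.
9. Shade districts for *O. flexuosa* as "detected", "not detected on either surface" or "not assessed". Put those with only hide-based negatives in the last class, and send this season's collectors there first.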